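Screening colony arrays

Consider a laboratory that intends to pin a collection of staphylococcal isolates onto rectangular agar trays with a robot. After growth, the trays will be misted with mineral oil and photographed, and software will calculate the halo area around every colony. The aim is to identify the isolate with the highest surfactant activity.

Halo areas arise as surfactant moves outward and alters the oil droplets, so even precise imaging can miss activity in the colony itself. On conventionally spotted 1.5% tryptic soy agar, S. aureus can give a smaller halo than S. epidermidis but a more active extract. For arrays, where this is unconfirmed, begin by checking for disagreement. Vortex rinsed, unsprayed colonies in 500 µL of sterile water, place 20 µL on Parafilm M beside water and 1% SDS, and measure diameters after one minute. Rank wider drops higher, and report each assay's leader separately.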